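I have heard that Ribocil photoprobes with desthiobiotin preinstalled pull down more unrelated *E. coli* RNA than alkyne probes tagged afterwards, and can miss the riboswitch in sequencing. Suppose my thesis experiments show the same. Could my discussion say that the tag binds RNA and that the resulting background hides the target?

That overstates both links. You can say that the background needs no ligand, provided your ligand-free control shows it. Weak contacts from the tag or linker are the probable cause, but the alkyne route also adds a click reaction and another precipitation. The missed target could reflect background or low read coverage, and the two probes' profiles are similar when compared directly.

Credit the improved RT-qPCR selectivity to the complete workflow, and recommend crosslinking first, clicking afterwards and sequencing against a matched ligand-free probe.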